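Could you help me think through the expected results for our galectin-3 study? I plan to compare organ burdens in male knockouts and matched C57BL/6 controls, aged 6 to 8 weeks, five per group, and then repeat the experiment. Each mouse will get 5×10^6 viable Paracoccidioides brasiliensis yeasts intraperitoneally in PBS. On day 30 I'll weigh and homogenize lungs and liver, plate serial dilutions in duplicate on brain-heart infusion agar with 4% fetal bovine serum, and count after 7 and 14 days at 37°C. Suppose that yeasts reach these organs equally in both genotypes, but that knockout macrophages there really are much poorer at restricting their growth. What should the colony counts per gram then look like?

Let's follow the yeasts from syringe to plate. Equal numbers reach each organ, and knockout macrophages restrain them less well. Thirty days allows even this slow grower to build a substantial difference, so we need to ask whether any step could create or erase it.

The intraperitoneal route bypasses the airway, and the genotypes could in principle clear the peritoneum differently. However, both receive the same suspension in PBS, and you have stipulated equal arrival. The route therefore limits our conclusion to disseminated infection without explaining away the difference.

Next comes homogenization, which releases galectin-3 from wild-type tissue only. Could that lectin clump or inhibit yeasts and lower the control counts artificially? To mimic a severalfold difference, it would need to act strongly during brief handling and persist through serial dilution, despite abundant tissue glycoproteins competing for it. That seems unlikely with prompt plating and well-dispersed samples. Any galectin in the bovine serum is common to both groups and arrives too late to rescue the knockout's defect in the mouse.

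Finally, Paracoccidioides plates inefficiently on brain-heart infusion agar, and a mother cell with attached buds yields only one colony. Serum helps, and culture filtrate would help further, but we will still undercount viable cells. That loss should be broadly similar in both genotypes, preserving the direction of the difference. It would hide the effect only if counts fell near the detection limit, which is unlikely in both groups with this inoculum and a virulent isolate. Including the least diluted homogenate protects against that.

We should expect more colonies per gram in knockout lungs and liver than in controls, in both experiments. Severalfold or more is a reasonable rough expectation, although the premise does not fix the size and the organs may differ. The day 14 counts should be more complete than those on day 7, with the same ranking.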